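A strongly driven neuron can be left with too little inhibition when a modeller shuffles a simulated network's connections. The shuffle is supposed to remove only learned wiring, but it probably unsettles activity too, making the wiring seem more necessary than it is.

Biochemists make a similar error when they clip the last residue from a motif that binds the protein 14-3-3. Binding seems abolished in cells, partly because the phosphorylation it requires has also suffered. Each time, two losses are counted as one.

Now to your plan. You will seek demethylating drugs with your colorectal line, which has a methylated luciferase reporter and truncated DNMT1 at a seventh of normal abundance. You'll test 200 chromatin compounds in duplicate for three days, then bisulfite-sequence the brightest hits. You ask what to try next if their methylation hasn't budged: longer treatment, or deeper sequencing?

Remember that your line was sensitised by damaging a protein, and damage rarely respects our intentions. DNMT1 also recruits histone-modifying repressors, and that is probably your uncounted loss. Either follow-up could leave you chasing demethylation that never occurred.

These cells can stay methylated while their silencing is fragile. EZH2, EED or class I HDAC inhibitors alone can give roughly tenfold induction or more without demethylation. So believe the sequencing, and retest the hits for 72 hours beside parental cells, which should respond much less. Then try promoter ChIP, looking for H3K27me3 loss after EZH2 inhibition or H3K27ac gain after HDAC inhibition. To favour true demethylators, consider a UHRF1-hypomorphic counterscreen.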